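Blue light flashing from a head implant should do nothing to a mouse lacking light-sensitive protein in its target neurons. Yet light during a maze's delay and test can abolish these controls' preference for a new arm, possibly through distraction. No room then remains to detect a memory deficit.

CLR03, the nonbinding analogue of the inhibitor CLR01, likewise looks harmless. For unknown reasons, it reduces serum-free fibroblasts' viability at doses where CLR01 doesn't, making real inhibition look weak. In each case, the control has already travelled towards the expected result.

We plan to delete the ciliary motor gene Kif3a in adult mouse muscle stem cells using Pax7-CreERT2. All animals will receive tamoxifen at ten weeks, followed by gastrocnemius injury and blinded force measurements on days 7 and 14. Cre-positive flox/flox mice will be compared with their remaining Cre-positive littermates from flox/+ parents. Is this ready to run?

Like the illuminated mice, most of these controls undergo a real intervention, and whatever it does will be subtracted from the answer. Two thirds are heterozygotes. If they had half the knockout deficit, a third of the effect would vanish, and Kif3a would seem less important than it is. Unlike a toxic analogue, a deleted allele cannot be diluted to a harmless dose, so the group's membership must change.

With another ciliary gene, Ift88, losing one allele in these cells can impair both ciliation and regeneration, so heterozygous controls mask part of the knockout effect. That warrants checking Kif3a without proving it dosage-sensitive. Before starting, restrict controls to tamoxifen-treated, Cre-positive +/+ mice. Analyse heterozygotes separately, measuring force and scoring cilia on about 20 uninjured fibres from each of at least four mice per genotype.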